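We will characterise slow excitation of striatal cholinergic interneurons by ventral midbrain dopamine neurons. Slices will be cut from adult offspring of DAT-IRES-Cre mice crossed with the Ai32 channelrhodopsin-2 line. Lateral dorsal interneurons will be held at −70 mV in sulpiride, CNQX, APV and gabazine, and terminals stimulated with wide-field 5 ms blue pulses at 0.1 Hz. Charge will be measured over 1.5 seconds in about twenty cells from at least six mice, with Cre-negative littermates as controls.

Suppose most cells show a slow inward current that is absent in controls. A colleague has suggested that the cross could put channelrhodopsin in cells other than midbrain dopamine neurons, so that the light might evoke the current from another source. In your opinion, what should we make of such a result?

Let's start with where wide-field terminal stimulation gets its specificity. In the usual version, we inject a Cre-dependent virus into the adult midbrain, so both the injection site and adult Cre activity restrict expression. We can then illuminate the whole field because only one population of axons responds. With Ai32 we lose both restrictions, since any cell that ever expressed Cre can carry channelrhodopsin. Our colleague's mechanism is therefore real, and we need to ask whether our slice still has essentially one light-sensitive input.

To explain a current in most cells, another population would have to innervate lateral dorsal striatum widely and excite interneurons with fast glutamate and GABA transmission blocked. DAT-IRES-Cre is a knock-in at the dopamine transporter locus and is considerably more selective than TH-based drivers. It does label some cells outside the ventral midbrain, including olfactory bulb, hypothalamic and scattered limbic populations, but these are not substantial inputs to our recording site. The worrying sources would be cortex, thalamus or local striatal neurons, where this line gives little recombination. Nigral axons, meanwhile, densely fill the region. An alternative source is thus unlikely to carry much of the charge.

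Our Cre-negative littermates exclude light artefacts and Cre-independent leak as sufficient explanations, although they cannot test unwanted Cre activity. A look at the EYFP in our slices should show a dense axonal mesh without labelled striatal cell bodies.

We should read the result as slow excitation evoked from midbrain dopamine neuron terminals, and proceed with the cross as planned. The current does not require D2, AMPA, NMDA or GABA-A receptors. Its transmitter remains a separate question, because these neurons also release glutamate, and we have left both metabotropic glutamate and D1/D5 receptors available.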